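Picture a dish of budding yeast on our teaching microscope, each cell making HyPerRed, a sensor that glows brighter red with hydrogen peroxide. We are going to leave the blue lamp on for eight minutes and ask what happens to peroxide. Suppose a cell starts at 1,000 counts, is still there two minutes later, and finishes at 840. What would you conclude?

You're tempted to say that peroxide fell. Yet yeast under continuous blue light give this flat-then-falling shape while peroxide rises, probably because bleaching beats brightening. So image other cells carrying C199S, the peroxide-blind variant, under identical conditions. Scale every cell to its starting brightness, and then divide the sensor's value by the C199S average at the same moment and intensity. If that average were 0.70, our cell's 0.84 would become 1.2. With both probes fading by the same fraction, that means more peroxide. Make that division before you name the direction.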